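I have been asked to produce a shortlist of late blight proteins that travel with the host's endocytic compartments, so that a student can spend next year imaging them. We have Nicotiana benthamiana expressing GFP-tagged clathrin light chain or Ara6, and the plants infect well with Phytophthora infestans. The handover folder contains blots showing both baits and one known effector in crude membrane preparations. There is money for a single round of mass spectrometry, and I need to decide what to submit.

My shortlist can only contain what reaches the beads, so the starting fraction matters most. My instinct is to clear at 30,000 × g and collect small coated vesicles at 100,000 × g, but that could discard most of the recoverable effector. Plant vesicles lose clathrin gradually, so the bait probably catches larger endosomes too. The folder's blots cannot guide me, since crude membranes may include the pathogen's own vesicles.

I will inoculate densely, harvest after three to four days, homogenize without detergent and remove debris. The 30,000 × g pellet will be my main sample. I will also spin its supernatant at 100,000 × g, then resuspend both pellets without detergent for separate anti-GFP captures.

Support for this preference is qualitative and covers few effectors. Before spending the budget, I will therefore blot eluates from equal tissue amounts and compare the known effector, both in total and per captured bait.

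I also need capture to remove ER, Golgi and chloroplast markers, along with a secreted protein that stays outside cells. The student should know that my list shows association only.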